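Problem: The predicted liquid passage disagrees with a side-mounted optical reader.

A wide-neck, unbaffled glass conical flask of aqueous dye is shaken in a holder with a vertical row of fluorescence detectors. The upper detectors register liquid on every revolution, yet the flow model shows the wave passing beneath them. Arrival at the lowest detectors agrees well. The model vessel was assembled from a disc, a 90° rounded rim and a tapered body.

A quick verdict that the upper detectors see only film could discard good readings, because the simulated wave may be too low. A 90° rim meets a tapered body with an abrupt change of slope. In a standard 250 mL flask, that can cost up to around 15 mm along the crest and tail while leaving the overall position convincing. Volume or paraboloid estimates miss this, since the wall barely moves.

Diagnosis: Plot simulated contact height against angle. A low tail with a shoulder level with the top of the rim implicates the geometry.

Remedy: Extend the rim by α, the taper's angle from vertical, so that the slopes agree. The body should begin r(1 + sin α) above the floor and R − r(1 − cos α) from the axis, where r is the rim's radius of curvature and R the greatest inner radius. Remesh and repeat. Leave contact angle, surface tension and water-film resolution alone, as they have little influence.

Limits: The size of the error in other flask designs is unverified. Compare the old and new outlines with the detector signals to establish it for yours.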